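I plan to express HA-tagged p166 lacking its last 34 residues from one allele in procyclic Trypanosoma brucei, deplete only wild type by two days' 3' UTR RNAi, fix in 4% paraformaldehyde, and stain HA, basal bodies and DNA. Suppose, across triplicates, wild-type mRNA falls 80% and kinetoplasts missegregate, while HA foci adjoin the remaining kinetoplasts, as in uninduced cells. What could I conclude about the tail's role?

Let's follow a truncated p166 molecule. Its message escapes RNAi, and the protein enters the mitochondrion with its membrane anchor and large kinetoplast-facing region intact. It can therefore meet its matrix partners, but has no tail to reach toward the outer membrane. Over two days, roughly four or five normal doublings, its wild-type neighbors become scarce. When the basal bodies separate, the kinetoplast fails to follow properly, and fixation captures our molecule still beside the DNA.

Could leftover wild type be holding it there? An 80% fall in mRNA leaves some protein, and old attachment structures may persist. But that remainder would have to position the mutant much as before while being too scarce to support segregation. If positioning depended on it, we would expect foci to fade or disperse in affected cells. Persistent foci, especially at enlarged, missegregated kinetoplasts, are more simply explained by binding through the intact matrix region. A contribution from wild type remains possible, but is unlikely to be the main explanation.

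Could the truncated protein itself be causing the damage? Our uninduced cells already contain it, so their normal segregation argues against a strong dominant effect.

We can reasonably conclude that the last 34 residues are needed for p166's segregation function, but appear dispensable for import and positioning beside the kinetoplast. Rescue by identically tagged full-length p166 would confirm that the defect belongs to the deletion. The likeliest role is linking toward the basal body, although these images do not identify a binding partner.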